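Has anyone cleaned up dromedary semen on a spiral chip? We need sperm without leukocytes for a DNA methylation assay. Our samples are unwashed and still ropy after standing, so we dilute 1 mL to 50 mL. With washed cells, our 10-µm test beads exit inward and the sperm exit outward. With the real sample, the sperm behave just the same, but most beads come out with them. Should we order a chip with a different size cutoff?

Try recirculating before you buy anything. Your washed control shows that the cutoff is suitable. Viscous semen can relocate large beads to the sperm outlet even after a 50-fold dilution, and normal sperm focusing tells you nothing about that. The working explanation is that surviving gel collects along the inner wall and crowds the beads away.

Leave the pump setting alone, throw away the inner output and reload the outer one, aiming for four passes in total. The second may disappoint you too. Those early rounds mostly condition the liquid, seemingly by fragmenting or removing the gel, and the later rounds do the cleaning.

Count sperm and beads every round, and look for the bead stream moving back inward. Multiply the separate fractions retained to get overall carryover, because projecting your first result forward would be far too pessimistic. With an even outlet split you will finish near 3 mL, so keep your dead volume below that.

I would not assume this is established for camels. Check actual leukocytes, and prewash or increase the dilution if the beads stay outward.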